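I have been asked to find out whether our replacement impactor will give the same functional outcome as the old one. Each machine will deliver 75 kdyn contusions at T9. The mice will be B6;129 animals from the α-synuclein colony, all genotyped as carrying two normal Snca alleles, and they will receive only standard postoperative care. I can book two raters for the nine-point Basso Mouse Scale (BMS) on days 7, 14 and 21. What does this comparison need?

Most people would start by randomizing mice between the machines and comparing their BMS curves. I think that is right, although the colony's name makes me pause.

Constitutive Snca knockouts on this background walk roughly two points worse than controls after such a contusion, while keeping more axons just above the lesion centre. With them, I would need histology alongside walking scores. If I wanted to know whether the poor walkers could still step, I would also rescore after the dopamine agonist SKF-81297.

But every mouse on my list has both copies of the gene, and nothing will lower its expression. Both groups also come from one colony. Whether that deficit comes from losing α-synuclein or from differences between separately bred stocks, neither distinguishes my groups.

So I will split each litter and sex randomly between machines, keep the surgeon the same, and log delivered force and displacement. The raters will not know the assignments. I will compare the drug-free curves with confidence intervals and accept the replacement if the difference stays within a margin agreed beforehand.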